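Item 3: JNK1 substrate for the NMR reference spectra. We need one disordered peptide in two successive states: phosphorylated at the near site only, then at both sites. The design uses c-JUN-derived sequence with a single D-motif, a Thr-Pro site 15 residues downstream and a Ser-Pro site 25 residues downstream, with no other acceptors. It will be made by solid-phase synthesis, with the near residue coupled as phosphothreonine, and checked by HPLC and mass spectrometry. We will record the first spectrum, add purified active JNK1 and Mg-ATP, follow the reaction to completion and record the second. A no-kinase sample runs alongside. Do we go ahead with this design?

The first spectrum has to represent a peptide phosphorylated only at the near site. Could a mixture pass for that state? It could if JNK1 were being used to make it, because the kinase need not modify the closer site first (though results on how much distance matters differ between labs), and stopping a reaction partway can leave several species. Here, though, the phosphothreonine is installed during synthesis, so its position is fixed chemically. HPLC and mass spectrometry will expose appreciable truncation or missing phosphate before any enzyme is added.

Now suppose the second spectrum shows the expected changes. Could the new phosphate be somewhere else? There are no other acceptors, so the distal serine is the only candidate. Could Mg-ATP, a small pH change or ageing imitate the reaction? These can move peaks, particularly those of the existing phosphothreonine, but serine phosphorylation normally gives a distinctive downfield amide shift, with a new peak growing as the original disappears. That would be hard to confuse with a general drift, and the no-kinase sample shows changes that do not need the enzyme.

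What if nothing happened, or conversion stopped halfway? The far site might in principle be out of reach, but 25 residues of disordered chain give ample flexibility, and JNK1 phosphorylates sites at comparable and greater distances from the docking motif in c-JUN itself. Ser-Pro is an appropriate acceptor. The neighbouring phosphate could alter the rate, but only the endpoint is needed, and there is no competing site to exhaust the reaction. Since progress is being followed, slow conversion would appear as remaining unmodified serine and would not be mistaken for the finished product.

Could the first state be lost along the way? Phosphothreonine is stable under ordinary NMR conditions, and purified kinase gives little reason to expect phosphatase activity. Binding to JNK1 could broaden docking-motif signals, but catalytic amounts of enzyme leave nearly all the peptide free.

The order of the two states is secured by the synthesis, and the enzyme has one plausible, directly observable job left to do. Go ahead with the design as written.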